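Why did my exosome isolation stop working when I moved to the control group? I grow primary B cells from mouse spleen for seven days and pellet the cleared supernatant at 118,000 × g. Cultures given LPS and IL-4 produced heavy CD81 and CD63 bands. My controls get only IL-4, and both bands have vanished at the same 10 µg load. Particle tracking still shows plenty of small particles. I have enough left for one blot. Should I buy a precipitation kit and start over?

Your isolation may be fine, so spend that blot on CD9 before buying a kit. By leaving out LPS, you changed which tetraspanins you can expect to see. CD81 is strong when LPS is present, and CD63 is strong when IL-4 accompanies it. With IL-4 by itself, both can fall below detection while CD9 remains readable. The data behind this are sparse, so confirm it on a trial prep from each group first.

Then load 10 µg in non-reducing sample buffer. Add a lysate lane and a lane of cell-free medium taken through your spins, as serum can carry CD9. After Ponceau, slice the membrane at roughly 50 kDa so you can probe for mouse CD9 (22–27 kDa) and calnexin (about 90 kDa) separately.

Keep the controls if CD9 clearly beats the medium lane and calnexin shows up in the lysate alone. If you get no CD9, rule out a detection failure with a sample known to contain it. From now on, use CD9 for both groups so they face the same test.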